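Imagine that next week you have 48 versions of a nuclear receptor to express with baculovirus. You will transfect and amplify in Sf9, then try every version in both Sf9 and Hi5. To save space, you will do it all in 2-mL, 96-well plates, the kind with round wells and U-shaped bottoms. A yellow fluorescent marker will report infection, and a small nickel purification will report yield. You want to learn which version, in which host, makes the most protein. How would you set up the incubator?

Most people choose a modest shaking speed for fear of shear, see that healthy Sf9 grow, and consider the matter closed. The trouble is that they have tested the wrong cells. In these plates, below 1,200 rpm on a 3-mm orbit, Hi5 can settle, and so can Sf9 once infection has swollen them. Make a cell 25% wider without changing its density, and it falls about 1.6 times as fast.

So the cautious setting puts you at risk of Hi5 that grow badly and Sf9 results that change from run to run. Settling is the likely reason, though oxygen supply and mixing may contribute.

Here is what you do. Confirm that the orbit really is 3 mm. Set 1,200 rpm. And when you infect, keep your hand off the dial. That is the part I most want you to remember.

The rest is straightforward. Put on a breathable seal, and incubate at 27 degrees and roughly 70% humidity for up to four days at a time. Transfect your Sf9, and amplify in 1.0 mL, where you can expect titers comparable to conventional methods. Then express in 0.5 mL in each host. The same speed serves for every stage.

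What if a few wells barely glow? That happens at 1,200 rpm too, so don't conclude from it that the shaking is too slow. A second round of amplification can level out the infection you see.

And what if your labmate insists on 900 rpm? Nobody has established how much settling each speed gives, so measure it. Split master mixes of Hi5 and infected Sf9 between the two speeds, a few wells each, for two to three days. Count the top liquid as soon as the shaker stops, resuspend, and count again. If the number goes up, cells were on the bottom. Compare growth, viability and yield too, since being suspended doesn't guarantee enough oxygen. If 900 keeps both kinds of cell up and performs just as well, your labmate may use it. Otherwise, all 48 versions run at 1,200.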